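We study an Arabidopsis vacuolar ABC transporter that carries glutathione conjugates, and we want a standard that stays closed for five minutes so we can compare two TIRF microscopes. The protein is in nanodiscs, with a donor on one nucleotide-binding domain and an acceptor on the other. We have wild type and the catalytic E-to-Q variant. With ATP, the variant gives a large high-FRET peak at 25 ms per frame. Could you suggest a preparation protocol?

A FRET histogram reports the share of time spent closed, whatever the length of each visit. Molecules that reopen twice a minute and promptly shut again still give a large peak. Because ATP-bound domains can separate without hydrolysis, E-to-Q greatly extends closure in some transporters and adds nothing in others.

1. Set up three channels containing 5 mM Mg-ATP and saturating conjugate. Put the variant in one, wild type with 1 mM orthovanadate in another, and uninhibited wild type in the third.
2. Wait ten to twenty minutes. That interval is untested, so check new fields until the high-FRET fraction stops rising. Note each plateau, since vanadate sometimes closes only a minority.
3. With ligands still present, switch to 300 ms frames and lower the power. Reduce exposure further to reach five minutes, remembering that brief openings may be missed.
4. Obtain the bleaching rate from irreversible signal losses, then calculate 1/τ_closed = 1/τ_observed − k_bleach.

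Adopt a candidate only if it closes enough molecules and clearly outlasts the uninhibited channel. For half to last five minutes, τ_closed must exceed about 430 seconds. Failing that, compare the microscopes using closed segments.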